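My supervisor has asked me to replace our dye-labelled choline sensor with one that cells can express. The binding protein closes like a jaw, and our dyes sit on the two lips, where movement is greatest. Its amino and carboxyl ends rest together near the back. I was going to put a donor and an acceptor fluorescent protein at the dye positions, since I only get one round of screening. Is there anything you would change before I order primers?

Yes, I would move both fluorescent proteins to the ends. A lip that carries a small dye may stop folding or closing properly with a whole protein inserted. Ends that stay together can still report binding, most likely by changing the angle between the fluorophores.

Spend your round on donor–linker–intact protein–linker–acceptor constructs, combining native and circularly permuted variants in every pairing to sample orientations. Look for choline to raise one emission peak and lower the other. Evidence across scaffolds is sparse, so keep insertions as a backup.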